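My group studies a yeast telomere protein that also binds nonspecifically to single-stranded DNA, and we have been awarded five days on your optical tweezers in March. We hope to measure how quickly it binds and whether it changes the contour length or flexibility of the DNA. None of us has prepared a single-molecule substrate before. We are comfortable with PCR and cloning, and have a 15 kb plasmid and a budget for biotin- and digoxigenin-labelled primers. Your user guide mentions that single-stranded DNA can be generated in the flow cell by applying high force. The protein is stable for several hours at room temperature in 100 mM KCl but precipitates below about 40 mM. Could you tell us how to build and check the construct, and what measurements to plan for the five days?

Build a duplex with biotin at both ends of the same strand, so that force peels off the other. Two labelled PCR primers would label opposite strands, and the tether would part on melting. I'd skip digoxigenin, whose antibody link often fails at these forces.

1. Amplify about 10 kb of your plasmid, free of telomere-like repeats. Use a forward primer with several 5′ biotins and an unlabelled reverse primer adding a unique restriction site that leaves a 5′ overhang.

2. Purify, digest and fill in with exonuclease-deficient Klenow, using about 40 µM of each nucleotide for 30 minutes at 37 °C. Substitute a biotinylated nucleotide that the overhang will incorporate twice. This labels the forward strand's 3′ end.

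3. Purify a few micrograms, avoiding UV and vortexing, because one nick in that strand ends the tether. Make two independent batches.

4. Check the size on a gel, then cut a short fragment from each end and confirm that streptavidin shifts both. If possible, send us some to test before March.

Spend day one making ssDNA between streptavidin beads. Pull just beyond the plateau near 65 pN in 10 mM Tris under gentle flow, and confirm that the plateau disappears on the next pull. Brief exposure to about 20 mM NaOH is the fallback. Keep a 100 mM KCl channel between the melting buffer and your protein to prevent precipitation, and record bare DNA curves there. Accept only tethers that fit the extensible freely jointed chain with no returning plateau. If the peeled strand stays attached, your protein might couple the two so that they share the load and stretch less, mimicking a shorter contour length.

On day two, try 1 nM to 1 µM protein and find a force, around 10 to 20 pN, that gives a clear length change. Use days three and four for binding traces at four concentrations, with five to ten tethers each. For simple binding, the slope of observed rate against concentration gives the association rate constant. Finish each tether with a force-extension curve, fitting the saturated ones for contour length and flexibility.

Leave day five for dissociation in buffer and repeats, and bring enough aliquots to replace the protein every few hours.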